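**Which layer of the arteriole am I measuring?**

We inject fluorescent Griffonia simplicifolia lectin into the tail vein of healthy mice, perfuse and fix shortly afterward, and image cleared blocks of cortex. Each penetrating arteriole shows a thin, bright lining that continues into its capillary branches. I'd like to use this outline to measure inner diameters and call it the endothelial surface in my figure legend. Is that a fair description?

Your lectin reached intact mouse vessels through the bloodstream, where the surface it meets is endothelium, so your legend is fair. Measure across the lumen from lining to lining, perpendicular to the vessel axis, and note that clearing can alter dimensions.

The concern about this lectin involves rat brain arterioles dissociated with Liberase TM and trypsin, where it may mark smooth muscle and miss endothelium. Findings there are inconsistent across labs, so co-stain for CD31 if you ever try that preparation. Your present imaging can go ahead as planned.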